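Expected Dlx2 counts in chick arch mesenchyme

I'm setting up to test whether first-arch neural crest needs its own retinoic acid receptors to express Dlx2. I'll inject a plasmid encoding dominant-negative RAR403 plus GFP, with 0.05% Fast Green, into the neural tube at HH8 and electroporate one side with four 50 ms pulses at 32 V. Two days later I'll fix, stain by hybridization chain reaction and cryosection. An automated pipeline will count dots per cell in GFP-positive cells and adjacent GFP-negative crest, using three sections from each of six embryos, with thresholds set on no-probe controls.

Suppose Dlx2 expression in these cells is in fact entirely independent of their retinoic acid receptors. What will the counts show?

I need to ask whether GFP-positive cells would differ from their neighbours for any reason besides receptor blockade. The pulses could stress the neural folds, but adjacent negative crest largely came through the same field, and both groups have two days to recover. Carrying plasmid and making GFP are unique to the positive cells. To mislead me, that burden would have to shift Dlx2 substantially in cells healthy enough to migrate into the arch. Ordinary GFP expression is well tolerated by chick crest, so I expect little effect, although a GFP-only electroporation would check it.

RAR403 might also alter migration or survival, leaving fewer labelled cells in the arch. That would change how many cells I score, but it need not change dots per cell. Since Dlx2 is broadly expressed in first-arch crest, comparing immediate neighbours should keep positional differences small.

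I also wonder about counting. If I outlined positive cells using GFP and negative cells using nuclei, the different areas could bias the counts. Applying the same segmentation to both, with GFP used only to classify them and Dlx2 in a well-separated channel, avoids that.

I therefore expect GFP-positive cells and adjacent GFP-negative crest to show about the same Dlx2 dots per cell, both well above the no-probe background. The ratio should scatter around one across the six embryos, with no consistent reduction in the RAR403 cells.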